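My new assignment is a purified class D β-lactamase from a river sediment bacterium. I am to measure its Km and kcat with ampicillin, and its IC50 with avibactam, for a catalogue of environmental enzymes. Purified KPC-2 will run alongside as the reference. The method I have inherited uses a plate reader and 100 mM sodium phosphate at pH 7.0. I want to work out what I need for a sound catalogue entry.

The reference is my first problem. At pH 7, phosphate competitively inhibits KPC-2, with an apparent Ki of roughly 7 mM. Concentrated phosphate raises its ampicillin Km and makes avibactam look severalfold weaker. Whether a class D enzyme responds the same way isn't established, so I can neither assume that it does nor trust the effect to cancel between the two proteins.

First, I'll set up substrate kinetics in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0. This is the right starting point for KPC-2 and only a candidate for the river enzyme. I'll keep HEPES low because it too can push Km up.

Second, I'll prepare phosphate and HEPES series spanning 10 to 100 mM. Every solution gets the same pH, and NaCl brings each to the same ionic strength. Otherwise I would be changing several things at once.

Third, I'll measure replicated ampicillin saturation curves for both proteins in each solution, and plot Km and kcat against buffer concentration. A trend in either means that the constants depend on the mixture.

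Fourth, if I see a trend, I'll fit the curves together. The competitive model is v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration, and I'll compare it with uncompetitive and mixed models. I won't use the rough KPC-2 Ki to correct anything by calculation.

Fifth, I'll measure avibactam IC50 across the phosphate series, keeping substrate and preincubation the same. Diluting phosphate lowers the IC50 for KPC-2, whereas a benefit from moving to HEPES hasn't been established for potency.

For the catalogue, I'll compare the two enzymes only in identical mixtures, and record buffer, concentration and salt with every value. I'm starting with dilute HEPES for kinetics and 10 mM phosphate for IC50, and the series will decide whether the river enzyme stays in them.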